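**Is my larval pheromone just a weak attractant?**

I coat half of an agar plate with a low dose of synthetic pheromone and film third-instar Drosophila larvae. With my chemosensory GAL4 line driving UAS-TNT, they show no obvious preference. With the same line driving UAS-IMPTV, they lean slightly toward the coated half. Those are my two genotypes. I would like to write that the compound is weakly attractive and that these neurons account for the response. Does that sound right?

**Best answer:** You cannot call it weak yet, because you have not measured normal attraction. IMPTV expression can itself blunt the response, placing larvae between non-expressing controls and silenced animals. The cause is unproven, it does not always happen, and there is no standard correction.

Make a baseline group carrying UAS-TNT and your driver's empty landing site in a matched background. Use it for a dose-response curve, then test all three genotypes together at the chosen dose. Include driver-only larvae to check GAL4 effects.

Score (pheromone time − control time)/total time, with plates as replicates. Call the baseline, IMPTV and TNT means B, I and T, and obtain Tukey intervals for these differences:

- B − T is the whole deficit.
- I − T is the extra loss from synaptic block, given comparable expression.
- B − I is the loss without cleavage.

If B > I > T, report B as normal and say that silencing contributes, although some loss may be nonspecific. If I and T are similarly reduced, you cannot credit silencing. For now, write that normal attraction may exceed your IMPTV score.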